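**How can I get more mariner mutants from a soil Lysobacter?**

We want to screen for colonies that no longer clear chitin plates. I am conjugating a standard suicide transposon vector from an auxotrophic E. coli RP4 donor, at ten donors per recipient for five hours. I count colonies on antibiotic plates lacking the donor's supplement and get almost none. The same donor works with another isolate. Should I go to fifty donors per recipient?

**Best answer**

Find out whether your recipients are surviving before you do that. Natural RP4 makes an entry-exclusion protein, TrbK, in each new host, which limits further mating. Standard suicide vectors leave it out, so surplus donors can mate with the same cells until those cells die. Here is what I would do.

1. Clone trbK into the DNA that gets transferred, behind a promoter and ribosome-binding site that function in Lysobacter. This is the key change and takes only a few hundred bases. A copy on the donor chromosome will not help.

2. Place it within the transposon, which is the tested design. It will stay in your mutants and might affect fitness or later RP4 complementation. A backbone copy should act transiently, but that is unproven, so compare both if this matters.

3. Remove or methylate sites for your isolate's restriction enzymes, and avoid its CRISPR targets. Degraded DNA makes no TrbK, while the cell still faces the donors.

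4. Mate both vectors in triplicate at 1:1, 10:1 and 50:1, with identical recipient input and duration. Include recipients alone. Editing benefits above 10:1 are not established, so treat 50:1 as a test.

5. Plate without the supplement, both with and without antibiotic. Survival equals total recipients after mating divided by total recipients incubated alone. A decline with donor excess that trbK reverses indicates lethal zygosis. Pick the condition with the most mutants per mating, because a percentage of survivors conceals deaths. If killing continues, use fewer donors or less time.

6. Once survival is sound, adjust transposase expression, as protection alone may only prevent losses. Lysobacter may also need a longer mating, so try 18 hours with trbK and recheck survival. Confirm any improvement by counting distinct insertion sites.

Protection varies with the host, and these counts will show whether your isolate benefits.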